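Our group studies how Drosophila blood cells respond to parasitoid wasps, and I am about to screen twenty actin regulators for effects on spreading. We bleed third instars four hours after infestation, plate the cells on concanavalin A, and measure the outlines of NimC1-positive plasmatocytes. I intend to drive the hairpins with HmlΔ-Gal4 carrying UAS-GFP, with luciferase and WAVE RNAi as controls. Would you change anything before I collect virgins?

Your design suits the question. It would fail if you were scoring lamellocytes, which turn HmlΔ-Gal4 off and keep a normal outline without WAVE. For those cells, you would use Tep4-Gal4, which is active in both progenitors and lamellocytes, with frl, Rac2 or Cdc42 as the positive control. You are measuring plasmatocytes, however. They express HmlΔ-Gal4 well before your bleed and need WAVE to build lamellipodia, so keep both choices.

Set up two independent hairpins for each candidate, and include your two controls in every batch. Hold larval age, wasp exposure and spreading time constant. After fixation and phalloidin staining, outline the cells positive for both GFP and NimC1, and obtain their area and circularity, 4π × area / perimeter².

Look at the WAVE slides first. Those plasmatocytes should be spiky, while the luciferase cells should have broad, smooth edges. Once you see that contrast, compare each candidate with luciferase across independent bleeds. Pursue genes for which both hairpins agree, and verify knockdown before making a firm negative claim.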